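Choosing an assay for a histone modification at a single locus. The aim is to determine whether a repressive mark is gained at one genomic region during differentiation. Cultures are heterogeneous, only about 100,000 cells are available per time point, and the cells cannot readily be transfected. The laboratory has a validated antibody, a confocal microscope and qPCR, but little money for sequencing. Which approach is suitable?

CUT&RUN with qPCR is the best fit, as it needs few cells and no transfection or sequencing.

1. Divide each sample between the antibody and IgG, about 40,000 cells each, keeping the remainder as input.
2. Start with antibody at 1:100 overnight at 4°C, piloting it on spare cells.
3. Amplify two or three 60 to 80 bp targets across the region, plus known marked and unmarked loci.
4. Compare three independent differentiations, normalising to input and a stably marked locus.

The result is a population average, so sort by a surface marker if numbers allow. Low-input ChIP-qPCR is the fallback if the antibody only works in ChIP. If identifying which cells gain the mark is essential, consider in situ hybridisation with proximity ligation, although it takes considerable optimisation. Ordinary immuno-FISH cannot resolve a mark at one gene.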